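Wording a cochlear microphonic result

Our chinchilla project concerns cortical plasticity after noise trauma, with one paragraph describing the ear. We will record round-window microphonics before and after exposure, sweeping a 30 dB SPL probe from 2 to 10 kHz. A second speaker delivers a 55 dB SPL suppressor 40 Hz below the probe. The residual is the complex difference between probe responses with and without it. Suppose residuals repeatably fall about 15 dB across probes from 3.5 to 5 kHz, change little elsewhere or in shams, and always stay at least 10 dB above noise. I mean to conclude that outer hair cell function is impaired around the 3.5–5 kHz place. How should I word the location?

The claim depends on probe frequency standing for cochlear place. For an ordinary round-window microphonic I would reject that step, because the electrode favours nearby basal hair cells, while contributions from the travelling-wave peak partly cancel through rapid phase rotation. The serious objection is that the residual might inherit this bias, so that the damage really lies well basal to the stated region.

The stimulus conditions largely answer it. A residual arises only where the suppressor changes the response to the probe. Far basal cells respond almost linearly to these modest tones, so their contribution subtracts out. A 30 dB probe and a 55 dB suppressor just 40 Hz away interact chiefly near their shared peak. Phase cancellation and electrode weighting may displace the effective source somewhat basally, which limits the precision of the boundaries without relocating the lesion.

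The frequency pattern supplies a further test. If the loss came from a common basal generator, probes from 6 to 10 kHz should suffer too, and they do not. Altered electrode contact or a conductive loss would likewise be expected to affect a broader range, and the stable shams argue against drift. A shifted interference notch could mimic a local loss in one recording, but is a strained explanation for a repeatable fall across half an octave.

Neural contamination is a greater concern at lower frequencies, since phase locking is weak in this band. The 10 dB noise margin permits some error in the size of the fall, but nothing approaching 15 dB. Finally, "function" is the right noun, since the measurement does not distinguish dead cells from poorly working ones.

Your intended location is justified, and I am reasonably confident in it. Write: "Reduced cochlear microphonic residuals indicate impaired outer hair cell function in the cochlear region tuned to approximately 3.5–5 kHz."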